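A test that demands more than the activity under study will miss some real cases. Today's reading gave me two examples.

Mycobacterial genes get called essential when they can be deleted only with a spare copy present. Yet cells lacking both copies sometimes grow well. Possibly the spare just helps mutants survive the selection procedure, a hurdle beyond ordinary growth.

Likewise, an NMR method for mapping where sugars touch proteins needs sharp spectral lines. A key contact can vanish because its line broadens, probably as the sugar hops on and off. In both, a blank may mean only that the extra hurdle wasn't cleared.

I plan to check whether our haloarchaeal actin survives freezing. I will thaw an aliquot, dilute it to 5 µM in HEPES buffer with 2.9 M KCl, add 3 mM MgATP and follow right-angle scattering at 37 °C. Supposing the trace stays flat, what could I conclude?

Scattering has its own hurdle: polymer must be bright enough, as mutants must be recoverable and lines sharp. I could end up discarding healthy stock, because this kind of actin can pellet with ATP yet give no detectable scattering without a crowding agent.

So I'll compare fresh and thawed protein with and without 17.6% PEG 8000, which probably gathers filaments into brighter bundles, reading at three hours against ADP and protein-free controls. That recipe gives critical concentrations close to pelleting values, though it rests on one protein. Before blaming the freezer, I'll also spin PEG-free reactions at 436,000 × g for 30 minutes.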